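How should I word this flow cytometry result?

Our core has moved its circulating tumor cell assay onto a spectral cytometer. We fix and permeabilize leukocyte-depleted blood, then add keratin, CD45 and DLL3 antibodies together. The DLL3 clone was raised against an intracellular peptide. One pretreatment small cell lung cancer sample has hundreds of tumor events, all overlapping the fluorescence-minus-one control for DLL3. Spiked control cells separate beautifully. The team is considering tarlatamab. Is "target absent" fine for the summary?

Best answer: Write "DLL3 cytoplasmic epitope not detected; extracellular domain not assessed," and run two more tests before saying anything about the target.

First, stain another pretreatment aliquot without permeabilizing it, gating on viable cells. Use a validated extracellular antibody, preferably one matching tarlatamab's binding site. Second, sort tumor cells for RNA, amplify the region encoding the tail, and sequence it next to your positive control. You need the splice structure, which an overall expression value will not give you.

Your clone looks inside the membrane, while the drug attaches outside. A differently spliced tail can apparently leave cells dark even though the tumor responds. Hundreds of events just measure that darkness precisely, and your spiked cells cannot vouch for this patient's splicing.

If you find surface staining and altered tail splicing, the original call was probably falsely negative. If neither antibody stains and there is little transcript, low expression in those cells is the reasonable reading. Nobody knows how common such variants are, and this workup lacks clinical validation, but tell the team not to withhold treatment on your current plot alone.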